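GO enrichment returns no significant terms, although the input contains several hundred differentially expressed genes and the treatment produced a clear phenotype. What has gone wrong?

My first suspect is a mismatch between your gene IDs and the annotation, such as transcript versus gene IDs, version suffixes or different genome releases. Many tools silently drop unmatched genes, so count how many were actually tested. If few were, compare some IDs from each file and convert them. If the IDs match but few genes have terms, get a fuller annotation from Ensembl BioMart, eggNOG-mapper or InterProScan.

Next, check the background. It should be all genes that passed your expression filter, and accidentally supplying the differentially expressed list as the background guarantees no enrichment. With a custom annotation, also confirm that terms are propagated to their parents. topGO does this for you, but clusterProfiler's generic enricher function does not.

The third possibility is a diluted signal. Test upregulated and downregulated genes separately, limit the analysis to biological process terms with about 10 to 500 genes, and use Benjamini-Hochberg correction at 0.05. If you selected genes on raw p-values or fold change alone, reselect by FDR, because much of the list may be noise.

The quickest way to separate these is to rerun with the significance cutoffs set to 1 and read the full table. Tiny gene totals point to IDs or coverage, identical list and background ratios point to the background, and sensible terms just missing significance suggest low power. As a positive control, submit 50 genes from one GO term mixed with 200 random genes. That term should come out on top.

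If everything checks out, run GSEA with fgsea on all tested genes, ranked by the signed test statistic, which can detect modest coordinated shifts that a cutoff misses. KEGG or Reactome sets are also worth trying. Should those be empty too, nothing need have gone wrong. A clear phenotype can come from a few genes or from biology that GO describes poorly, so report the result and work from the strongest individual genes.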